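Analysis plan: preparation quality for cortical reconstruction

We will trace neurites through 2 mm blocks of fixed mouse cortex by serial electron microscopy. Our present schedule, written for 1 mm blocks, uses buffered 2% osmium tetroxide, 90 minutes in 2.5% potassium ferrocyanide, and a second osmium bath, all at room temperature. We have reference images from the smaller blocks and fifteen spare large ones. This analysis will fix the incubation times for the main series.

Contrast in these images reflects both the metal deposited and the metal later lost. Ferrocyanide can extract osmium from the surface inward, and very long room-temperature exposure can disintegrate tissue, yet 90 minutes may leave the interior undertreated. We will therefore assume neither square-law scaling nor a fixed ceiling for this bath. Laboratories disagree about safety beyond roughly 12 hours, although 17–22 hours followed by more osmium can stain brain blocks of this size well.

If a validated protocol fits our blocks, we will adopt it whole. Otherwise, after confirming that osmium reaches the centre, we will assign spare blocks to 1.5, 6, 12, 18 or 24 hours of ferrocyanide. All subsequent processing, including the second osmium bath, will be identical.

The primary outcome will be membrane contrast in electron micrographs from both edge and core. Weak core contrast will indicate too little time. A pale rim, pallor around vessels or surface crumbling will indicate too much. We will select the shortest duration that permits tracing at both locations.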